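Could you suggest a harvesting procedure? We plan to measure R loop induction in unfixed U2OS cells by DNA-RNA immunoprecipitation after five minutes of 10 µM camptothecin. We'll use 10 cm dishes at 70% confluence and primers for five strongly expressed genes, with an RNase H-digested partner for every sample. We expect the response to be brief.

Antibody specificity is the usual concern, but your RNase H partners will show whether the signal comes from hybrids. I'd think harder about asking an unfixed structure to last through extraction. Anything insecurely held can disappear during processing, and a negative control won't tell you. People who make rice leaves transparent for microscopy can lose fluorescent protein signal, possibly through inadequate fixation, and so miss cells that were positive in life.

In your cells, topoisomerase I will be stalled on cut DNA close to the new hybrids. Adding SDS at that moment destroys the enzyme with the strand still open, and the hybrids probably unwind from those nicks. You would underestimate lasting gains and might miss brief ones altogether.

So, tempting as instant lysis is, let the enzyme reseal first. Aspirate the drug, rinse with warm PBS, and give the cells 15 minutes in drug-free medium at 37°C. Then add SDS/proteinase K buffer at room temperature and scrape. Keep that interval identical for every dish, and check it once against immediate lysis, which should give smaller gains.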